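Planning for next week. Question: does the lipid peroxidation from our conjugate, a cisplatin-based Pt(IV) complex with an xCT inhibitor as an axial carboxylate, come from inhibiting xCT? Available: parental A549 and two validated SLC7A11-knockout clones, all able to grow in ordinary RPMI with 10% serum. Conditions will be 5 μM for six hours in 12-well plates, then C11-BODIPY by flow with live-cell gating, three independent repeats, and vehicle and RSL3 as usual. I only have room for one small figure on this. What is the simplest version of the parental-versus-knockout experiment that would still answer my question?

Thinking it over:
If the conjugate acts through xCT, it should raise oxidation in parental cells and add little in cells that have no xCT left to inhibit. I am therefore looking for a lost response relative to each line's own vehicle. What else could make that response disappear?

The knockouts could already be so oxidised that the dye has no room to move. Many SLC7A11-null lines need mercaptoethanol to survive, and withdrawing it would cause exactly that problem, but mine grow in ordinary RPMI. They could instead have adapted by becoming generally resistant to peroxidation. RSL3 already checks both possibilities reasonably well, since a clear shift shows that each clone can still respond, and having two clones guards against an individual oddity.

Live-cell gating could hide the strongest responders if they die first. Platinum killing usually takes much longer than six hours, though, and rapid ferroptosis would show in the dead fraction I am collecting anyway. That gives me no reason to add a time course.

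The Pt(IV) chemistry bothers me more. A knockout comparison only works if every line sees the same active drug, and mine must be reduced to release its inhibitor and cisplatin. Losing xCT probably lowers glutathione and alters the cell's reducing capacity. Other reductants may be enough, and results differ between labs on whether such changes slow Pt(IV) reduction, but slower activation could erase a platinum-driven signal and look just like target dependence. RSL3 would not reveal that. An equimolar mixture of cisplatin and free inhibitor bypasses activation, although it will not match uptake exactly.

I'll run all three lines with vehicle, conjugate, RSL3 and that mixture, one 12-well plate per repeat, and plot oxidised-to-reduced ratios in one panel with the baselines visible. If conjugate and mixture both shift only the parent, while both clones respond to RSL3, I'll be fairly confident that xCT inhibition is responsible. A conjugate response persisting in the knockouts means something else contributes, and disagreement between conjugate and mixture means I hold back the claim.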